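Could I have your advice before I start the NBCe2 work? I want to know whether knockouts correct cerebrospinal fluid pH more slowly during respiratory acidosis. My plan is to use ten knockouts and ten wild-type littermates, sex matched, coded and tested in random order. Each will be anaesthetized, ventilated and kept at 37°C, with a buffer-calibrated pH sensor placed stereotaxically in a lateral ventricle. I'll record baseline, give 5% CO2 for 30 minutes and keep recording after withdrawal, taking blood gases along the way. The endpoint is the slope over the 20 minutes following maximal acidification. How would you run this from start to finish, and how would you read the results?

The ventricle is tiny, so I first wonder whether inserting the sensor could disturb the reading. To mimic a genotype effect, though, that disturbance would have to differ between groups and change over the recovery window. You're using the same coded procedure in both, a steady offset drops out of a slope, and insertion transients should settle during baseline. With the probe left in place, I'm comfortable with the design.

I'd calibrate at 37°C with buffers bracketing the expected range, then anaesthetize, ventilate and adjust to normal arterial PCO2. Lower the sensor slowly, fix it, and wait for a stable trace, allowing roughly 20 to 30 minutes. Take a baseline gas, then give 5% CO2 with oxygen and ventilation unchanged. Take small blood samples near the pH minimum and towards the end of exposure, and another after withdrawal. Finish by rechecking calibration and confirming the tip position, applying any exclusions before decoding.

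The pH should fall within minutes as CO2 enters, then creep upwards as bicarbonate accumulates. Find the minimum using a preset smoothing rule and fit the next 20 minutes, keeping the fit within the CO2 exposure, since the rebound after withdrawal mainly reflects washout. Each mouse contributes one slope. Compare genotypes with sex and litter accounted for, and report the difference with its confidence interval, alongside baseline pH, the size of the fall and the blood gases.

If knockouts have a flatter slope under a comparable arterial CO2 and bicarbonate load, conclude that NBCe2 contributes to correcting cerebrospinal fluid pH during respiratory acidosis. Similar slopes with a narrow interval would mean it is largely dispensable over this period, while a wide interval would leave the question open. I'd go ahead as planned.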